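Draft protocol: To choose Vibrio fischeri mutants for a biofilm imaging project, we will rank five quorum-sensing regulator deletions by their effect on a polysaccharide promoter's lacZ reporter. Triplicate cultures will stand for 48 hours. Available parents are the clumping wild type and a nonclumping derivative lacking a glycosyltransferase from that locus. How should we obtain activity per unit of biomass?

Comments: One option simplifies measurement by removing part of the system under study, and a stock's deficiencies can pass for properties of the tested gene. HepG2 liver cancer cells, for example, barely express the enzyme NSD1, so knocking it down there probably makes it look dispensable.

Your nonclumping parent could err the other way, promoting an unimportant candidate. For at least one regulator, the matrix deletion produces a promoter effect that almost disappears in matrix-producing cells.

1. Build each regulator deletion in both parents.
2. Assay them beside both parents in static culture.
3. Homogenize whole cultures and check that aliquots agree.
4. If clumps persist, lyse thoroughly and normalize every strain to total protein.
5. Choose mutants for imaging by their effects in the intact background.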